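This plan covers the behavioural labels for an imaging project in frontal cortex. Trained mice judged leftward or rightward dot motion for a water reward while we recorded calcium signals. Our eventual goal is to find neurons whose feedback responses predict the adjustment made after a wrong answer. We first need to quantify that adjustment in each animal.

Errors arise both from attentive misjudgements and from disengaged runs toward one side. Mixing them can invert switching into repetition, mislabelling the neurons.

Our primary analysis will therefore infer states using a hidden Markov model with logistic motion and bias terms, then regress engaged choices (posterior above 0.8) on motion and seven original lags of rewarded and erroneous choices. Flat, positive error weights or repetition mounting over successive errors will flag contamination. As support for reversal is limited, switching must exceed that from identically processed, history-free simulations with changing states.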